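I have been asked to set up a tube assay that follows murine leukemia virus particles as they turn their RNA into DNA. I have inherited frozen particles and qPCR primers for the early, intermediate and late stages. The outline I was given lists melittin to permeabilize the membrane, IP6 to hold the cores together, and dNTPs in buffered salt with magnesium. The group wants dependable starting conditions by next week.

On paper, that list feeds the polymerase and protects the core. What it leaves out is ribonucleotides. I wouldn't expect a DNA reaction to need them, and nobody knows why this one does, but without millimolar amounts I should expect poor yield and hardly any long product.

So I'll start with neutralized ATP at 6.7 mM, GTP at 1.75 mM, UTP at 0.7 mM and CTP at 0.18 mM, all final. I could simplify to 6.7 mM of just ATP or just CTP. I can't rely on GTP, UTP or more IP6, since those give stable cores without full activity.

My other final concentrations will be 25 mM Tris (pH 7.4), 75 mM NaCl, 3.3 mM MgCl₂, 40 µM IP6 and 6.25 µg/mL melittin, with dATP, dCTP, dGTP and dTTP at 52, 60, 46 and 80 µM. I'm tempted to add magnesium to cover chelation, but the recipe works as it stands, so that would need its own test.

First I'll digest carryover plasmid with DNase and inactivate the enzyme. Each tube then gets 8 µL of particles, 2 µL of water and 10 µL of double-strength mix, followed by 10 hours at 37 °C. Going longer calls for a time course, because the earlier products can peak and fall. After column cleanup, I'll measure all three stages and verify long DNA by endpoint PCR.

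I need five controls, each of which should cut the signal substantially. Four will drop ribonucleotides, IP6, melittin or dNTPs, and the fifth gets AZT triphosphate. The first matters most to me, since the evidence comes from a single buffer system and may not hold at other dNTP or free magnesium levels.

Any tuning will follow DNA output, within roughly 40–80 µM IP6 and 3–12.5 µg/mL melittin. Chasing core recovery would lead me to far too much IP6.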